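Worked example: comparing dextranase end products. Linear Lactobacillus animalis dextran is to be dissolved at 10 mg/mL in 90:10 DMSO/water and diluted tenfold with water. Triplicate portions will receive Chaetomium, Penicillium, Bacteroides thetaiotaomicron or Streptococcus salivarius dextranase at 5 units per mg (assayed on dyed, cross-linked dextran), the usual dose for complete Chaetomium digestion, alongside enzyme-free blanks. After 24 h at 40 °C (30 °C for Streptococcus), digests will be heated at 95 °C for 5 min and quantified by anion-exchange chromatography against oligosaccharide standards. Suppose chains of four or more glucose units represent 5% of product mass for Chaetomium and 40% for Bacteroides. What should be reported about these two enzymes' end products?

An end product is one that the enzyme will not appreciably cleave further, so the comparison depends on both digests having reached that state. The dose is known to achieve this for Chaetomium only. Units measured on dyed, cross-linked dextran describe the release of soluble fragments from a polymer, and say little about how quickly an enzyme cuts the short chains that remain late in digestion.

At first sight, the dose looks generous. One milligram of dextran contains roughly 6 μmol of linkages, and five conventional units sustained for 24 hours would cleave roughly 7,000 μmol. However, dye-release units need not correspond to that rate. Moreover, an endodextranase with an extended binding cleft can attack chains of four to seven residues hundreds or thousands of times less efficiently than polymer, because they fill too few subsites. Falling substrate concentration and any activity loss during a day at 40 °C in unbuffered 9% DMSO reduce the margin further.

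This matters because the fungal and Bacteroides enzymes belong to different structural families, so matching their polymer activity does not match their finishing rates. A digest with 40% of its mass in longer chains is just what a slow final phase would produce. Branch points are an unlikely explanation, since the substrate is linear and Chaetomium reduces the same fraction to 5%. A true difference in minimum cleavable length remains possible, but neither one time point nor an enzyme-free blank can distinguish it from unfinished digestion.

The report should give 5% and 40% as product distributions at 5 units per mg after 24 hours. The Chaetomium profile can reasonably be treated as final, whereas the Bacteroides profile probably includes intermediates that more enzyme would shorten. Its end products should be assigned only after a much higher dose, such as 100 units per mg, and further incubation with fresh enzyme give an unchanging profile.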